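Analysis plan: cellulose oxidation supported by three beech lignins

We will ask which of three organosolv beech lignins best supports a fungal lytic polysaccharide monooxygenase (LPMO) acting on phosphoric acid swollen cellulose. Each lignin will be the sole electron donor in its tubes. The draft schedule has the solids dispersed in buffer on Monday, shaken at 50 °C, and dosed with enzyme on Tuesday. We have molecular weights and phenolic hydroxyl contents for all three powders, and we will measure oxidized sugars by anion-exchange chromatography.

Combine fresh lignin, cellulose, buffer and enzyme in a single session on Tuesday, and drop Monday's dispersal. A warm day in buffer before the enzyme arrives can lower oxidized sugar yield even though nothing leaves the tube, so the draft schedule could understate what each lignin supports. Soluble phenolics appear to carry the electrons, but soaking should not be expected to build a useful reserve. Whether the lignin or the cellulose changes is unresolved.

**Preparation.** Weigh the powders in advance and store them dry. Do not wash them, since soaked, washed lignin supports only traces of activity. We expect the powder with low molecular weight and the most free phenolic groups to do best.

**Assembly.** Prepare triplicates containing 10 mg/mL lignin, 2% w/v cellulose and 25 mg enzyme per gram of cellulose. Retain both liquid and solids. Keep the time from wetting to enzyme addition short and identical across tubes, and record it. If the enzyme is late, postpone the entire assembly. Shake for 24 hours at pH 5 and 50 °C, provided these conditions suit the enzyme.

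**Controls.** Include a no-enzyme blank for each lignin, a no-donor blank and a 1 mM ascorbate reference. Ascorbate should give more product and some peaks of its own.

**Primary outcome.** Integrate the same oxidized sugar peaks in every chromatogram, correct for the blanks, and rank the lignins by mean area, reporting the spread.

**Timing check.** The evidence on timing is thin and results differ among laboratories, so we will verify it with our materials. Run replicate held and fresh mixtures for equal times after enzyme addition, then calculate:

R = blank-corrected held area / blank-corrected fresh area

Permit a hold in later work only if R is near or above one. Shorter or colder holds need their own check because their effects are unknown.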